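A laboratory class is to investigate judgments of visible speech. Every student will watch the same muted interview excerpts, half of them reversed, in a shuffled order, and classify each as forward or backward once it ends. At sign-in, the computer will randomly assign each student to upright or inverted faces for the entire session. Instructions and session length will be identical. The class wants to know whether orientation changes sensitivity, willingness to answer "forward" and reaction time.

Inversion effects on bias and speed need particular care when an observer meets both orientations in one random sequence. Upright faces then receive more "forward" answers and slightly faster responses, differences that are not evident with separate blocks. Such a design calls for a matched, blocked control.

In this class, each student sees only one orientation. Nobody experiences a mixture, so mixing cannot account for a difference, and random assignment makes the groups comparable. Shuffling playback direction is simply part of the task. The ordinary comparison of independent groups is appropriate.

For each student, obtain H, the fraction of forward excerpts classified as forward, and F, the fraction of reversed excerpts so classified. Transform both with the inverse cumulative normal, z. Sensitivity is d′ = z(H) − z(F), and the criterion is c = −[z(H) + z(F)]/2. Compare the groups on d′, c and mean log reaction time. Also test each group's criterion against zero, where a negative value shows a preference for "forward".

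The class should proceed as planned and report reliable group differences as effects of orientation.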